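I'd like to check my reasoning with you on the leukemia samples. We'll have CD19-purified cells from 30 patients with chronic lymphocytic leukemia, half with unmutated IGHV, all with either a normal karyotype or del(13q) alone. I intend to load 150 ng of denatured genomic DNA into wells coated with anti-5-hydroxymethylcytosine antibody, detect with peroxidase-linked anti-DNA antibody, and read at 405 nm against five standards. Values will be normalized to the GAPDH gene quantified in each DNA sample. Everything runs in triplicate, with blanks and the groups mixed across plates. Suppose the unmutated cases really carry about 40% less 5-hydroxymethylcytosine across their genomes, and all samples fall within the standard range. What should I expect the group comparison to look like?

With the same mass of DNA in each well, less 5-hydroxymethylcytosine means less DNA captured and less peroxidase signal. All your samples fall within the standards, so converting absorbance through the curve should recover approximately the true difference. The raw absorbances needn't differ by exactly 40%, because of background and any curvature in the response.

The part I'd think about is the denominator. GAPDH is on chromosome 12, and trisomy 12 is common in this leukemia and tends to go with unmutated IGHV. Three copies instead of two would lower a normalized value by up to a third, which could imitate your effect. But your patients all have a normal karyotype or del(13q) alone, and losing part of 13q leaves GAPDH at two copies while barely changing total DNA per cell. You're also measuring the gene in genomic DNA, so differences in GAPDH expression don't enter into it. It should track input equally well in both groups.

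CD19 purification keeps other blood cells from diluting the comparison, and mixing the groups across plates stops plate effects from lining up with IGHV status. I'd average the triplicates and treat each patient as one observation, giving 15 per group. How cleanly they separate depends on variation between patients. As a rough illustration, a standard deviation of 30% of the mutated group's mean would give a standard error of about 11 percentage points on the difference, so a 40-point gap would usually be detected, even with some overlap between individuals.

You should expect the unmutated group's normalized 5-hydroxymethylcytosine to average about 60% of the mutated group's, or roughly 40% lower, reflecting the real difference in their DNA.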